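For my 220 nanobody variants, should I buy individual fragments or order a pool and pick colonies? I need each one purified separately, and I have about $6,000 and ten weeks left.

I'd buy individual fragments, provided you can get the quote to about $4,000. You need all 220 separately, and a pool adds weeks of picking and sequencing while still leaving gaps.

Price is the catch. At roughly 7 to 10 cents per base, full nanobodies would cost about $5,500 to $8,500. Put the constant ends, signal peptide and tag in your vector, order only the span that varies, and ask two or three vendors for academic volume pricing, checking minimum lengths. If these are point mutants of one parent, mutagenesis primers will be cheaper still.

Clone by Golden Gate in 96-well plates, using a vector with a dropout marker. Pick two or three colonies each, sequence one, and go to the spares only for failures. Allow two weeks for delivery, two for cloning and verification, and three for expression and nickel purification, leaving three for repeats. Keep around $2,000 for those steps, and test the workflow on the parent while you wait.

If the quotes stay too high, a pool is the fallback, as long as the variable span fits a roughly 300-base oligo and you have cheap barcoded plate sequencing. About 1,000 colonies could give 80 to 90% of the designs if cloning goes well, but budget for getting only half. Cloning can skew even a balanced pool, and extra picking barely recovers the depleted designs. How much varies, so sequence plasmid from a few thousand scraped colonies before picking from sister plates. Pick in batches and buy the rest as fragments by week five. Keep PCR cycles low, because similar nanobodies readily form chimeras.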